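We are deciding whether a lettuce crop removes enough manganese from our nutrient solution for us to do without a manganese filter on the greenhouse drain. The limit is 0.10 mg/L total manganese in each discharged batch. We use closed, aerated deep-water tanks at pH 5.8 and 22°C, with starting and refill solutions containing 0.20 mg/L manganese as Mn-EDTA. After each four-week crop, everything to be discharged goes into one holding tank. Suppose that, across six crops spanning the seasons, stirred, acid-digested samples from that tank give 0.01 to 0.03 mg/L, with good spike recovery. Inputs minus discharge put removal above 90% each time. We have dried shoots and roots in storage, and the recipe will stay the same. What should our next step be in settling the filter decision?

Six crops across the seasons gave 0.01 to 0.03 mg/L against a limit of 0.10, so even the worst batch had more than a threefold margin. On its face, that says no filter is needed.

The measurement fits the decision well. Everything discharged enters one tank, so no stream is missed. Stirring and acid digestion capture particles and chelated manganese, and good spike recovery argues against the solution suppressing the signal. Dilution is not the explanation, because the mass balance shows more than 90% removal.

If a batch nevertheless failed after the filter had been declined, I would suspect that some of the manganese had never entered the lettuce. Inputs minus discharge shows disappearance without showing destination. Microbes could deposit manganese oxides on roots or tank walls, and an accumulated deposit could later dissolve or break loose.

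That does not look likely enough to change the decision. Oxidation by air alone is very slow at pH 5.8, and uptake of such a modest supply is plausible for a lettuce crop. Any microbial oxide on roots largely leaves at harvest, while continued aeration works against the reducing conditions that would dissolve deposits elsewhere. Ordinary shedding during draining has already had six chances to appear in the total manganese results. The recipe is staying the same, so whichever processes are removing the metal should continue.

Digesting the stored shoots and roots would show how much leaves with the plants, although it would not readily separate root uptake from surface coatings. High recovery would support omitting the filter, and low recovery would leave the same six compliant batches supporting the same choice. That analysis therefore need not come first, and a seventh trial crop would add little.

The next step is to record the decision to go without the filter, using the six discharge results as the evidence. I would keep a stirred total manganese test on each batch before release, which also covers a failed crop or an unusual tank cleaning. I am quite sure this will hold under the present operating conditions.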